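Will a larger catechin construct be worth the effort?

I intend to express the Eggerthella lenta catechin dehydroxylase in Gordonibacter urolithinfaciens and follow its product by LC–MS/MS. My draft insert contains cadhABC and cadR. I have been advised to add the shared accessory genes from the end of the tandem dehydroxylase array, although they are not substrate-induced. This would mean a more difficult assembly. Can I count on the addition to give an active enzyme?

Yes. With those accessory genes, cadhABC and cadR give activity in G. urolithinfaciens. Your draft insert is inactive there, because the host does not supply working replacements. The lack of induction is no reason to omit them. They are expressed constitutively, so a list of induced genes misses them.

The addition does not give activity in Escherichia coli, so do not screen for function in your cloning strain.

Proceed as follows.

1. Follow the donor's array to its end and take the entire shared accessory set, whatever the individual annotations say.

2. Assemble it with cadhABC and cadR, verify the plasmid, and introduce it into G. urolithinfaciens.

3. Feed ring-opened (+)-catechin, or add catechin together with a strain expressing the cleaving enzyme Cber. This host cannot open the ring, so intact catechin alone gives a blank even with a good construct.

4. Run the donor and an empty-vector control under the same conditions.

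Accept the construct when it forms dehydroxylated product above the empty-vector level.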